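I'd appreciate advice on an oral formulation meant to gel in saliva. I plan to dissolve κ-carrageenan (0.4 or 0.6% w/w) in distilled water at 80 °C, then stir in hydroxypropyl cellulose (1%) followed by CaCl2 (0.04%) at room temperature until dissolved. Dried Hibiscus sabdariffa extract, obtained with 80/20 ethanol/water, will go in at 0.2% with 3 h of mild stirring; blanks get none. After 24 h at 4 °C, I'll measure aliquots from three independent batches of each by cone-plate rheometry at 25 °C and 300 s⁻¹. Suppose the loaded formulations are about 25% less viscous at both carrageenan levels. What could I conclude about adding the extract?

Each loaded formulation has a blank with the same polymers, calcium, storage and measurement conditions. With the blanks taken through the same stirring, the extract is the only systematic difference. Adding 0.2% of dry material barely changes the polymer concentration, so dilution cannot account for a 25% fall.

Carrageenan with calcium can form weak, uneven gels, which raises the question of whether a small aliquot represents its batch. For sampling to produce this result, however, you would have to keep drawing thinner portions from loaded samples, or thicker ones from blanks, across three independent batches at each of two concentrations. Local lumps would mainly show up as scatter between replicates, and shearing at 300 s⁻¹ tends to break down weak gel structure anyway. A similar drop at both carrageenan levels is therefore very unlikely to come from where you sampled.

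The direction is also chemically reasonable. Hibiscus extract contains organic acids, polyphenols and minerals. These can alter the ionic environment, bind some calcium or associate with the polymers, and acidity can gradually shorten carrageenan chains. Your measurement would not distinguish among those mechanisms, but each would be a real effect of adding the extract.

Because these mixtures are shear-thinning, the size of the effect belongs to the conditions you used. It describes flow during something like dispensing or spreading, while gelation in saliva is a separate property.

You could conclude that adding 0.2% extract lowers apparent viscosity by about a quarter at 25 °C and 300 s⁻¹, at both 0.4% and 0.6% carrageenan, so the loaded formulations flow more easily under those conditions.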